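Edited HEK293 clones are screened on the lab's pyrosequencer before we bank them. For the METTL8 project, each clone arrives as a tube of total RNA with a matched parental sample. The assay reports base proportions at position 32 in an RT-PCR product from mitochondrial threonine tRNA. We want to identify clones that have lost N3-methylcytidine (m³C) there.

1. Make cDNA with ProtoScript II, because this M-MuLV derivative readily traverses and miscopies m³C. Picking HIV-1 RT for low fidelity, or RT-1306 for m¹A bypass, relies on traits that need not carry over.
2. Use the supplied buffer, 1 mM dNTPs and 10 mM DTT, since bypass needs nothing special. Allow one hour at 42 °C, then 16 hours at 35 °C.
3. Look for reduced T relative to parental cells, because m³C reads mainly as T.
4. Verify the response with AlkB-demethylated parental RNA, since evidence across sequence contexts is thin.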